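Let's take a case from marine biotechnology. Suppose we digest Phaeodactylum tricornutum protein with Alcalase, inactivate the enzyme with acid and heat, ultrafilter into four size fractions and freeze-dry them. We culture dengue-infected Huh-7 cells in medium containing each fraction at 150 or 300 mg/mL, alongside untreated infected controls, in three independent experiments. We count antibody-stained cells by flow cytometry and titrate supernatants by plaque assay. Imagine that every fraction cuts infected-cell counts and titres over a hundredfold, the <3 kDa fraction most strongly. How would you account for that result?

Dengue needs healthy cells to replicate, so anything that injures them lowers both stained-cell counts and titres. At 150–300 mg/mL, our medium is 15–30% hydrolysate. Peptides averaging roughly 500 Da would add 300–600 mOsm/L to a medium of about 300, before counting salts left from acidification. Small peptides and salts collect in the <3 kDa fraction, which explains its apparent potency, while even the larger fractions present an enormous solute load.

We would therefore attribute the result to host-cell damage, with no evidence yet of antiviral activity. We should check the units, desalt and neutralise the fractions, and retest at µg/mL concentrations alongside uninfected-cell viability assays and osmolality-matched controls.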